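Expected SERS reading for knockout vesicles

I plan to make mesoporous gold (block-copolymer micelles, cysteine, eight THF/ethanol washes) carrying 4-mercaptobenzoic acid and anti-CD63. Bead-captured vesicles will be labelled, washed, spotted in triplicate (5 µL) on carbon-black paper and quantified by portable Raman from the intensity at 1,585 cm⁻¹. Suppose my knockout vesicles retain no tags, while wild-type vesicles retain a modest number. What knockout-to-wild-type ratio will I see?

A tag-free spot will read zero only if nothing else scatters at 1,585 cm⁻¹. Residual polymer and cysteine are unlikely to matter: eight washes should remove most of the polymer, both scatter weakly there compared with your aromatic reporter, and they travel with the tags, which your knockout sample lacks.

The paper is a larger problem. Carbon black has a broad graphitic G band at about 1,580–1,600 cm⁻¹, directly beneath the reporter's ring-stretching band, along with a D band near 1,350 cm⁻¹. A dried 5 µL bead spot is unlikely to hide it completely from a portable instrument, and with only modest tag numbers it could rival or exceed the reporter. Ordinary baseline correction will not reliably remove a real Raman peak.

If the carbon contributes C and the wild-type tags contribute S, you will measure approximately C/(C + S). For illustration, equal contributions give 0.5, and a reporter signal one quarter of the carbon signal gives 0.8. Getting below 0.1 requires the reporter to be more than nine times stronger.

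Expect a ratio well above zero, possibly approaching one, even though the knockout binds no tags. The exact value requires measuring tag-free beads on that paper. Quantify instead from the reporter's band near 1,078 cm⁻¹ with that blank subtracted, or change to a support without carbon black. The ratio should then fall close to zero.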